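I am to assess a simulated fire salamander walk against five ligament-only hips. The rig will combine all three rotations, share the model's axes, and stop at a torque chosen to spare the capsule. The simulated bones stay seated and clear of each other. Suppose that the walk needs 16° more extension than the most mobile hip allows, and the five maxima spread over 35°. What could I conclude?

My boundary would be the largest of five values, each recording where somebody stopped pushing. Extremes of small samples get overtaken easily. Even with unbiased measurements, a sixth individual beats the other five one time in six, and cautious loading may leave everyone's margins unexplored.

Here the model is that newcomer. If I called it impossible, I might be discarding a normal walk, over a gap less than half the spread among my own specimens.

Stripping off muscle frees a joint, but it doesn't make the measured range a ceiling on life. Walking salamanders can extend the hip about 20° beyond cadaver maxima, even with matched axes and torque feedback. The evidence is thin and the cause unsettled, so I can't treat 20° as an allowance.

I would tabulate each hip's endpoint, then leave each out in turn to see how far it exceeds the rest. My report would say that the gait exceeds our sampled range by 16°, that this doesn't exclude it, and that confirmation requires poses from living animals over a whole stride.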